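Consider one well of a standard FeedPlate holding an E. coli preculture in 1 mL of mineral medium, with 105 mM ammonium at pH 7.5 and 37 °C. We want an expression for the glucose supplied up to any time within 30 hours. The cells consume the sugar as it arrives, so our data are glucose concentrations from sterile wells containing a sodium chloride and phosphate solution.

Most people would match that solution's osmolality and pH and reuse its slope. Osmotic release gives an initial burst m0 and then a steady rate v, so m = v × t + m0.

However, v counts only glucose that emerges intact, and ammonia may consume some inside the silicone. That explanation is tentative, but beyond about 20 mM ammonium, v settles near v_buffer / 2. One high-release silicone lacks this sensitivity, so v belongs to the plate and medium together.

Hence, measure concentration c in your actual sterile medium, three wells per time, obtain volume V by weighing, and fit m = c × V against t before saturation.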